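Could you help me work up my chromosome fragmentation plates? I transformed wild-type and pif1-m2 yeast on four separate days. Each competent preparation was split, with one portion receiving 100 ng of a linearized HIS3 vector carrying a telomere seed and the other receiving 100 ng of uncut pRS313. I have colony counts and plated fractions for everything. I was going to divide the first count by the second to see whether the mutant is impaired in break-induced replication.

Your circular control is pRS313, an ordinary HIS3 CEN/ARS plasmid with no telomeric sequence. Normalization can fail in pif1-m2 when the circle retains a telomere seed, because such a circle may give no transformants. Yours has no seed and was used for both strains, so go ahead as planned.

Divide each count by its fraction plated, then divide the linear-vector total by the pRS313 total from the same preparation. Express the mutant's efficiency relative to that day's wild type, and report the four resulting values with their mean and spread.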